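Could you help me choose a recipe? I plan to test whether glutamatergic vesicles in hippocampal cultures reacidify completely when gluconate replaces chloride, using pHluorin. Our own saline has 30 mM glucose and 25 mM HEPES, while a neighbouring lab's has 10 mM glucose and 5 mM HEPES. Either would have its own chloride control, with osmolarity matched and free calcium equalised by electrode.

Most people would worry about gluconate binding calcium, but your electrode adjustment covers that. I'd look at the buffer, because a supporting ingredient in large excess can shift the test result while leaving controls untouched. Concentrated albumin does this in flow cytometry, brightening cells that bind a target, possibly through crowding, while non-binders stay flat.

Your chloride control would be just as falsely reassuring. Vesicles take in HEPES, and only in low chloride does it set their final pH, probably because the pump stalls. You could wrongly decide that they cannot finish without chloride.

Take your neighbours' recipe. Gluconate leaves a plateau in 25 mM HEPES, however carefully matched, but allows complete recovery in 5 mM. Then confirm with methanesulfonate, testing each anion at both HEPES levels with glucose fixed. Measure the rate with a pH 5.25 surface quench too, because slower acidification is the effect you should find with either substitute.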